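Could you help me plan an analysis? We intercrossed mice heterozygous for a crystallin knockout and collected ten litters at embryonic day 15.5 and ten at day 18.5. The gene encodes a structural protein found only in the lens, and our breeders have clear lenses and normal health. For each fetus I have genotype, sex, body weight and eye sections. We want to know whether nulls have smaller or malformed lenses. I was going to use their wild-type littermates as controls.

Data like yours arise when each fetus draws its alleles at random and then develops in a pregnancy shared with its siblings. Its lens size reflects both its own genotype and conditions common to the litter, such as the exact time of conception. Comparing littermates removes the common part.

That becomes a problem when the mutation itself changes the pregnancy, as a gene controlling uterine or placental hormone exposure can. Wild-type littermates may then be abnormal too, and concurrent wild-type matings are needed to reveal it. Your protein is structural and confined to the lens, and the mothers are healthy. It has no plausible route to a neighboring fetus, so go ahead with littermate controls.

1. Check genotype counts at each age against the expected 1:2:1 ratio, to catch genotyping errors or missing nulls.

2. Code the slides so that the scorer cannot tell the genotypes.

3. Measure lens diameter in a central section, and score malformations by criteria fixed beforehand. Average the two diameters so that each fetus contributes one value.

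4. Analyze the ages separately. Model diameter with genotype and sex as fixed effects and litter as a random effect, keeping heterozygotes as their own group.

5. Report null minus wild type and heterozygote minus wild type, each with a confidence interval. For malformations, give affected and total fetuses by genotype, and use a comparison stratified by litter.

6. Plot diameter against body weight to see whether any small lenses are small for the size of the fetus.

The difference between nulls and wild-type littermates answers your question. If its interval is too wide to be useful, spend any further breeding on more intercross litters.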